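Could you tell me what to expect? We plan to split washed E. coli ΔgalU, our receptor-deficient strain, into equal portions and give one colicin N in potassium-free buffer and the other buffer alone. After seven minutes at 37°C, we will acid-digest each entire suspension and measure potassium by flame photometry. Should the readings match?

You are calling something deficient when it may only be diminished, and a remnant can do plenty in a sensitive system. Fly transgenes for certain signalling proteins kill even without their activator, probably through slight leakage.

Your cells may well respond too. Losing the UDP-glucose supply gene galU leaves colicin N efflux nearly normal, probably through leftover receptor, whereas losing the transferase waaG or waaF abolishes it. Growth tests misrank these strains, so efflux controls need validating by efflux.

But that matters only if the measurement distinguishes potassium inside cells from potassium outside. You digest cells and liquid together, and efflux cannot change their sum. Keep your strain, run the digests as planned, and expect agreement within pipetting and instrument error.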